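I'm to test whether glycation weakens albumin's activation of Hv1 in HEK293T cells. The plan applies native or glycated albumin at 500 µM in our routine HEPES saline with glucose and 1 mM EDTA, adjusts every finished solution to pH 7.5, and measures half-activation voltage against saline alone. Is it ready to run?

The obvious fear with a proton channel is that protein will change the pH, but the final adjustment covers that.

What bothers me is that no cell is ever recorded without a chemically active additive. A baseline that itself evokes the response makes any treatment look weak. Psychologists meet this when inducing feelings of detachment: their neutral nature video, watched alone in dim light, also produces detachment and narrows the gap.

EDTA is my video. Both albumins would look inactive, and I might report that glycation makes no difference.

In HEK293T cells, this much chelator shifts activation by about −40 mV, after which albumin does nothing more. I'll omit it, add no divalent ions, and begin by comparing plain saline, albumin, EDTA and both. Glycation might alter either zinc capture or channel contact, so I'll follow any difference with the weakly zinc-binding H140A mutant and a FRET assay of association.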